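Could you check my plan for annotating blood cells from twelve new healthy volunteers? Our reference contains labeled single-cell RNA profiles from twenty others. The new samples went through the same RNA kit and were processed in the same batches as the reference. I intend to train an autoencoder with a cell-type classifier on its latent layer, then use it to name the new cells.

Go ahead. An added RNA-label classifier is a concern when labels must cross into unpaired ATAC data, where better RNA separation can come with worse transfer. Your new cells are RNA profiles from the same kit and batches, so the classifier learns from the kind of measurement it will later receive. Train with reconstruction loss plus weighted cross-entropy, choosing the weight on a few reference donors withheld from training. Check per-type recall on further withheld donors, then annotate the new volunteers and review uncertain calls against marker genes.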